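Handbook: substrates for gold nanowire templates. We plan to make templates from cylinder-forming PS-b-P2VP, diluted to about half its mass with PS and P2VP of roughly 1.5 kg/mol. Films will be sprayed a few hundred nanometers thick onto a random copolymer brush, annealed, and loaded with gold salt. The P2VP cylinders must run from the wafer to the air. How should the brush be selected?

A brush composition that is neutral for neat copolymer can predict the wrong orientation in a film rich in very short homopolymer. In thick electrosprayed PS-b-PMMA containing about half homopolymer, cylinders lie flat on a brush expected to stand them up. For PS-b-P2VP, treat this as a risk to check.

1. Graft a few coupons with the brush recommended for neat PS-b-P2VP. It is a starting guess, so hold back the remaining wafers.
2. Spray and anneal the actual blend at its working thickness, since orientation may not carry over between processes.
3. Collect grazing-incidence X-ray scattering (GISAXS) and examine a cleaved edge by SEM. A top view cannot show whether cylinders reach the wafer.
4. If they lie flat, prepare matching neat and blended films and anneal them together until the neat one orders. Upright neat cylinders beside flat blend cylinders implicate blending under that anneal. Two flat films implicate the surfaces or process, and a random neat film settles nothing.
5. Try other brushes as needed, and adopt one only when the blend's cylinders stand through the entire film.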